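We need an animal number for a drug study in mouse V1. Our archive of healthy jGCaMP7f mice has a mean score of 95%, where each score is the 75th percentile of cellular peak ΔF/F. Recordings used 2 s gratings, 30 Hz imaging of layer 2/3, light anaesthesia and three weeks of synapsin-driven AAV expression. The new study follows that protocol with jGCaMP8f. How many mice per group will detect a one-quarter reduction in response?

Sample size depends on the absolute difference, so first derive the healthy amplitude.

In a simple linear model, each spike adds fluorescence a, which decays with time constant τ. Firing at rate r builds a mean signal of arτ. Faster decay can therefore outweigh a larger single-spike response. Frames 33 ms apart then miss brief crests, lowering the recorded peak further.

Real sensors also differ in linearity, so use empirical ratios for your stimulus and frame rate. Relative to jGCaMP7f, these are about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s, although all three respond more strongly to one spike.

Your expected control score is thus 95% × 0.4 = 38%. A one-quarter reduction is d = 9.5 percentage points, whereas the archive would suggest about 24.

For 80% power at two-sided α = 0.05, use n ≈ 16s²/d² per group. Estimate the between-animal standard deviation s from healthy jGCaMP8f pilot mice, since it need not shrink in proportion. The ratio is approximate, so confirm the mean in that pilot too.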